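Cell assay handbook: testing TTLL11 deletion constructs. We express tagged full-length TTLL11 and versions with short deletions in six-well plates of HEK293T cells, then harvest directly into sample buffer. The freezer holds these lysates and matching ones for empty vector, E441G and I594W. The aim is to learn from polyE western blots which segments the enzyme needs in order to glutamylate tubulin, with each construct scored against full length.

1. Cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS (Sigma L5750). Start with 150 V for 80 minutes, keeping loads within the linear range. The subunits must separate because an unidentified TTLL11 substrate migrates between them.
2. Stain the polyE membrane for both α- and β-tubulin. This is the decisive step, because the next polyE band down from α may be that other substrate.
3. Box all three bands separately and exclude the central one from the tubulin score. It survives loss of microtubule binding and can make an essential segment seem dispensable. Negative controls cannot cancel it, since active TTLL11 generates it.
4. Divide β polyE by total tubulin to obtain R, as α is a poor substrate here. At similar expression, report (R_deletion − R_empty)/(R_full-length − R_empty).
5. Verify that I594W loses tubulin signal but keeps the central band, because this pattern has only qualitative support. Deletions behaving likewise probably impair microtubule recognition, whereas loss of all three bands points to catalysis, folding or expression.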